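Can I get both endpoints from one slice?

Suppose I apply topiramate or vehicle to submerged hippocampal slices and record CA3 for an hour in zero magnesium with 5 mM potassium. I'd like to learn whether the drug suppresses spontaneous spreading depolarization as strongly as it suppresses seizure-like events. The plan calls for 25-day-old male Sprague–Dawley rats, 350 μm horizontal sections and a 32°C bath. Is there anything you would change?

I would change the animal, and possibly the chamber. With flow over and under the tissue, about three quarters of your rat slices will have seizure-like events, but spreading depolarization will be rare or absent even in vehicle. You can't measure suppression from that baseline. In juvenile C57BL/6 mice, about 80% of slices develop it within the hour, provided both surfaces are perfused. Top-only flow cuts that to about 20%. Since your comparison needs spontaneous depolarizations, run it in mouse slices under dual flow, scoring slow negative shifts and burst trains separately on DC recordings.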